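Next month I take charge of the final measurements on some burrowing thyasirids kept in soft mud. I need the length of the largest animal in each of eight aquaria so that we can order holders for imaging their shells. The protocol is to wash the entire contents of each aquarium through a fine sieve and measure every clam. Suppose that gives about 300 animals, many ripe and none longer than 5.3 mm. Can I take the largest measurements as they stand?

A hasty answer would treat these numbers like a trench survey and wrongly warn that bigger clams might remain uncollected. I can see the resemblance, with hundreds of small thyasirids, ripe gonads and a tidy upper limit. In soft trench sediment, box cores and sledges can give just that picture while missing large individuals, possibly because those lie deeper or are rare or patchy. If I were diagnosing a species from such catches, I would look for deep-digging trawl material.

But all the mud in every aquarium goes through my sieve. There is no layer beneath the sample and no patch outside it, and a mesh that holds small clams will hold large ones. I will have the biggest animal in each tank in front of me. Whether the species could eventually grow larger has no bearing on holders for these shells.

I'll follow the protocol, measure to 0.1 mm and record each aquarium's maximum. If the longest is 5.3 mm, I'll order holders to fit that.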